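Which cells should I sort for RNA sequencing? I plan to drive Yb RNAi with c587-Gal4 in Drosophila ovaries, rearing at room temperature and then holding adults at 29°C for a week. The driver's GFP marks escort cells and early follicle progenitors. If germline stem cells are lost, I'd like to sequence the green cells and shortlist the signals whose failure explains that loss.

**Best answer:** Sorting only green cells could discard the responsible ones. In the germarium, this knockdown leaves Yb essentially undetectable in GFP-negative cap cells too, and those also support stem cells.

First stain for Yb in knockdown and driver-only ovaries, before and after warming. Identify cap and escort cells by position, shape and the Gal4-independent marker PZ1444. Compare each type with its control counterpart, which must stain clearly above background. Attribute the loss to one or more depleted types, and include all of them in your sequencing, for example through single-cell profiling without GFP sorting.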